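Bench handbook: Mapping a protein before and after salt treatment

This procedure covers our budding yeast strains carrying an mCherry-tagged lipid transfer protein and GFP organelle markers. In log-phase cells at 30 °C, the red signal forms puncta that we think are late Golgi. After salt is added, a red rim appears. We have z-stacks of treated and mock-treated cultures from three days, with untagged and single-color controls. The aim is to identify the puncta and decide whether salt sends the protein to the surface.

1. Read the genotype first, because the tag determines whether a rim needs special handling. Fusions to mTagBFP2 can show false plasma membrane signal in one experiment and none in the next, while passing untagged and membrane marker controls. Such a rim must be reproduced with another fluorescent protein. Our rim comes from mCherry, so that concern does not apply and the standard analysis can go ahead.
2. Examine the untagged and single-color controls at the experimental settings. They show whether autofluorescence or bleed-through contributes to the red image.
3. Score the fraction of cells with rims in coded images, keeping each day separate. Pooling could let one unusual culture dominate the result.
4. Compare the rim with a plasma membrane marker, since the cortical endoplasmic reticulum also runs along the cell edge. If you cannot distinguish them, call the signal peripheral.
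5. Compare the puncta with a late Golgi marker and with markers of other punctate organelles, using about 30 cells in each of three replicates. Appearance alone cannot identify a compartment. Count a match when two puncta share a z-section and overlap by more than half their area.
6. Divide matched puncta by total puncta for each channel. If brightness differs, rely on the channel with fewer puncta, because the brighter channel reveals structures that the dimmer one misses.
7. Aim for more than 44% overlap with the intended organelle and less than about 5% with others. Treat late Golgi and early endosomes as one compartment, since they overlap extensively in budding yeast.
8. Report salt-induced relocalization of the mCherry fusion if the rim consistently follows treatment. State the tag and its position, because red fusions can still disturb a protein in other ways.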